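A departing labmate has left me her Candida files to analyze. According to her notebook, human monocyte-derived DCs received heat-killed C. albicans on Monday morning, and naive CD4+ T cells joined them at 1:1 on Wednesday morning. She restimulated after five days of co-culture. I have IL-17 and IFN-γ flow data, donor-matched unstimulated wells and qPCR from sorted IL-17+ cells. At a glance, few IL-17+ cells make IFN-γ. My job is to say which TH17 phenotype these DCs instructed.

Before gating, I should ask whether the setup could have dictated the answer. That happens when T cells meet DCs only a few hours after dectin-1 stimulation. The DCs have not yet made the integrin β8 they need to activate TGF-β, so the T cells lean toward IFN-γ co-production. With such data I would want a longer priming arm and an active TGF-β1 add-back before attributing anything to the fungus.

Monday morning to Wednesday morning is 48 h, however. That is long enough for this DC type and stimulus, and the scarcity of double producers fits. I have no reason to order new cultures, so I will do the ordinary analysis.

1. I will gate live, single CD4+ cells and set the cytokine boundaries from her staining controls, keeping them consistent within each donor.
2. I will calculate total IL-17+ frequency and compare it with the matching unstimulated well to see how much of the response depends on Candida.
3. I will divide IL-17+ IFN-γ+ events by all IL-17+ events. Both this fraction and the total belong in the table, since one can move without the other.
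4. I will plot donors individually and flag any sample with too few IL-17+ events to give a dependable fraction.
5. I will normalize the qPCR to her reference gene and weigh IL10, MAF and PTGDS against IFNG, TBX21, IL1R1 and CXCL3. The first group supports a non-pathogenic profile, and the second supports a pathogenic one.
6. I will write the conclusion with the culture conditions included.

If formal gating confirms my first look, I can say that monocyte-derived DCs primed for 48 h with heat-killed C. albicans instructed predominantly IFN-γ-negative TH17 cells. I will describe the transcripts as a marker profile, since they do not show what the cells would do in a person.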